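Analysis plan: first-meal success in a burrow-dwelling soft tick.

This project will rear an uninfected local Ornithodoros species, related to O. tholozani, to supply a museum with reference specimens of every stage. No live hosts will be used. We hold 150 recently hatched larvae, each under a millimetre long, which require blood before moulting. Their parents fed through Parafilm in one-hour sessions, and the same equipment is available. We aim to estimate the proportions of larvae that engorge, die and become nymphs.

Pilot overnight immersion in blood alongside a small membrane feed before committing the batch. Larvae of *O. tholozani* feed poorly through film, apparently because of their size, yet survive and engorge when placed in the blood itself. If ours are similar, membrane counts alone would mostly measure difficulty attaching.

Each of a few conical 1.5 mL tubes will receive five larvae, aged 14–32 days, and 100 µL of heparinized bovine blood, no older than one week and PCR-negative for *Borrelia*. After a night in a 35°C water bath, with the hours recorded, larvae will be washed three times in phosphate-buffered saline and dried on tissue. Engorged individuals will be housed separately in ventilated tubes at 25°C and 80% relative humidity in darkness. Unfed survivors will be offered blood seven days later.

Engorgement and mortality will use all exposed larvae as their denominator, while moulting will use engorged larvae.

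Immersion is unvalidated in this species, so wider use will depend on obtaining nymphs. If the larvae feed well through Parafilm, we will retain that method.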